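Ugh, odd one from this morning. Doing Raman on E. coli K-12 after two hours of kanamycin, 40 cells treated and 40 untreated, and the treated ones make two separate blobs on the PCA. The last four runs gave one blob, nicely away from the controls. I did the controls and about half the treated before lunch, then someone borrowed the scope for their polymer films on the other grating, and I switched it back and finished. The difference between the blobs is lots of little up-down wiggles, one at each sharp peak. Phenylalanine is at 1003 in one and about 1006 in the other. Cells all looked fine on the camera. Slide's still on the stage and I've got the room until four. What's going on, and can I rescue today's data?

The grating swap almost certainly shifted your wavenumber calibration by about 3 cm⁻¹, which produces exactly those up-down wiggles. The data should be recoverable. Colour the PCA by acquisition time, and the blobs should split at lunch.

Before recalibrating or moving the grating, record silicon and a multi-peak standard such as polystyrene. Then remeasure about ten controls. If they also sit at 1006, it's the instrument.

Shift the afternoon axis by the difference between the fitted phenylalanine positions, checking sharp bands towards both ends. If the offset varies, fit the correction using the polystyrene. Interpolate onto a common grid, then redo the preprocessing and PCA.

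If the blobs persist, recalibrate and repeat the afternoon's 20 cells before four. In future, check silicon after every grating change and alternate treated and control cells.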